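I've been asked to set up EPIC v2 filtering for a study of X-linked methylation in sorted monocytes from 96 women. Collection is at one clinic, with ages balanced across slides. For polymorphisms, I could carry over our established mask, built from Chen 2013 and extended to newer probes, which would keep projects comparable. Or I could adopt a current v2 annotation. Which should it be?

The first option is stitched together from sources of different vintage. Such a compilation inherits each source's blind spots, and later additions can disguise them by making every category look populated.

Chen's polymorphic list contributes nothing on X or Y, probably because of its reference version, despite the cross-reactive list covering both. So I suspect our mask screens only the newer X probes, leaving older ones free to pass genotype off as methylation.

I'll take the current annotation, provided that a count confirms its X coverage. Overall exclusion rates won't show that, so I'll tally both candidates by chromosome on the v2 manifest, separating legacy probes from new ones. Above 1% allele frequency, the 450K loses roughly 150–180 X probes. I'll use that only as a guide, and record v2's own count with the annotation version.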